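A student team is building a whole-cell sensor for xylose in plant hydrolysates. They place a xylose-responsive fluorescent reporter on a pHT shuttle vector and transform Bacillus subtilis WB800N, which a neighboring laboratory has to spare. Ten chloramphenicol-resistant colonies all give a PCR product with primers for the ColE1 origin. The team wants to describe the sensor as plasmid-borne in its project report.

1. What should untransformed cells give in this PCR?

They should be positive. WB800N contains integrated pBR322-derived DNA, including that origin, bla, partial tetA and neo-interrupted cat.

2. Why does resistance not settle the matter?

Shared sequences let the marker, with or without the reporter, recombine into the chromosome.

3. What should the team do?

They should rebuild in remnant-free KO7, or miniprep clones and host following lysozyme treatment (1 mg/mL, 30 minutes, 37 °C). Uncut and digested DNA must show free plasmid and all fragments of the original construct, with neither appearing in host lanes.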